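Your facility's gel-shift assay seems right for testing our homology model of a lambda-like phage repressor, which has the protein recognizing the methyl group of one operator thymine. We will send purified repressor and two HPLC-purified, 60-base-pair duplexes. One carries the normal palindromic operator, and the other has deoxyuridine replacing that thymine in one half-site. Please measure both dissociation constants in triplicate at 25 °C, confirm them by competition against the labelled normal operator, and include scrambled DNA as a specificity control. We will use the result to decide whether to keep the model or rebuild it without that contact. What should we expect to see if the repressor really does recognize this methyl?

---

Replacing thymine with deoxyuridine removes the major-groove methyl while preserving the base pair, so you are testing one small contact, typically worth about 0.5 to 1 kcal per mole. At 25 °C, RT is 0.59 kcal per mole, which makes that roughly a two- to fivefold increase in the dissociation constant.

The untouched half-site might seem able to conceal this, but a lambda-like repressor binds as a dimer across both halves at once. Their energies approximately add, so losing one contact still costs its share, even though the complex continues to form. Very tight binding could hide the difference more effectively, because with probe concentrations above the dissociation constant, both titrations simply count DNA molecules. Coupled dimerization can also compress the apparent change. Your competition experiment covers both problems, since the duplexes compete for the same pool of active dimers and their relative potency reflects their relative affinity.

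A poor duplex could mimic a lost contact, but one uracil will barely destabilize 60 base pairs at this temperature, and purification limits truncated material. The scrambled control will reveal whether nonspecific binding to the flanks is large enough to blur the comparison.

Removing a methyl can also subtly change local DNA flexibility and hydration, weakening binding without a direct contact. But could that flexibility work in the other direction? If the repressor can pull the substituted DNA into a different, favourable shape, you would be comparing two different complexes, and their affinities might match despite the lost contact. That matters because you intend to rebuild on a negative result.

Nothing in your design predicts such an adjustment. It took an experiment to show that a repressor can recognize a methyl yet bind the uracil version almost normally, apparently by distorting it. Support for this is slim, so its frequency is unknown.

You may well see a severalfold weakening, but I am confident that its absence would leave the contact unresolved. Send two more duplexes, with cytosine and 5-methylcytosine paired to guanine at that position, and keep the model if methylation restores binding. Before accepting any negative, footprint the duplexes with DNase I with and without repressor, looking for differences that appear only on binding. If both cytosine duplexes bind like scrambled DNA, treat that comparison as inconclusive.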